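Dear colleague,

Anyone screening drugs against Theileria would naturally assume that hitting this parasite stops the growth of the blood cells it transforms. Yet parasite numbers can fall while the cells multiply normally, possibly because enough parasites remain. Whenever we score a downstream effect, we lose the successes that fail to produce it. That brings me to your plan.

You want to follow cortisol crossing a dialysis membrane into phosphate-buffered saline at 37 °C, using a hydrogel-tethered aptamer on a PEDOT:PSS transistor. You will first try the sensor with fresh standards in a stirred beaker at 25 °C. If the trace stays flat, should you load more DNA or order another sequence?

Both options assume too little binding, although your trace is also a downstream effect and can fail separately. Cortisol capture matches parasite loss, and rearrangement of the DNA probably matches growth arrest, because an uncharged target has little electrical effect by itself. You might abandon an aptamer that would serve well.

What the parasites cannot tell you is that temperature can abolish or even flip this sensor's response while cortisol still binds. So change the temperature first. Try 18, 21, 25, 30, 35 and 37 °C, settling the baseline before each ascending series and including a nonbinding strand. Accept a reproducible rise or fall, and calculate membrane transport only from a curve measured at 37 °C.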